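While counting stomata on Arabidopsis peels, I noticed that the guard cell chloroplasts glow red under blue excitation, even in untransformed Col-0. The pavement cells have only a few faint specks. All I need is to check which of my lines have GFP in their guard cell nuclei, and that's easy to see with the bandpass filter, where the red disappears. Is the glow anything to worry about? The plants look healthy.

No, that red glow is normal chlorophyll autofluorescence. Chlorophyll absorbs blue light and emits at around 680 nm, so you'll see it in any healthy guard cell, transformed or not. Arabidopsis pavement cells have small, sparsely scattered chloroplasts, which accounts for the faint specks. Your bandpass filter blocks the red, so carry on scoring with it.

A few habits will keep the screen reliable:

1. Look at Col-0 through the same filter at the same exposure. The inner lips of the pore and damaged cells can fluoresce greenish, whereas nuclear GFP gives one compact spot in each guard cell.
2. Focus through several intact stomata before calling a plant negative, since the nuclei can sit outside the plane where the pore looks sharpest.
3. Check several plants per line, as the transgene may be segregating or silenced in some.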